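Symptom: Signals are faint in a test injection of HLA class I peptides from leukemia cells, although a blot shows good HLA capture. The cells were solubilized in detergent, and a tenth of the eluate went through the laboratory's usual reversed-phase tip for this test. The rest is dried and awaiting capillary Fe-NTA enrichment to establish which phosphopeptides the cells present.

Explanation: Reversed-phase C18 may discard hydrophilic peptides yet keep ion-suppressing surfactants. Evenly spaced peak ladders point to polymers.

Action: Switch the remainder to HILIC (hydrophilic interaction) cleanup.

1. Remove capillary-blocking DNA by incubating for one hour at 37 °C with 5 U Benzonase in 100 µL of 2 mM MgCl₂/20 mM Tris, pH 8. Introduce phosphopeptide standards, then evaporate.
2. Condition a 10 µL polyhydroxyethyl aspartamide bed using 90% acetonitrile containing 20 mM ammonium formate (pH 3).
3. Resuspend the residue in 10 µL of 200 mM ammonium formate, mix in 90 µL acetonitrile, and apply.
4. Flush with 100 µL conditioning solvent. Elute using two 100 µL volumes of 50% acetonitrile/0.2% acetic acid.
5. Dry completely, chasing twice with methanol. Methylate in a hood with 80 µL anhydrous 3 M methanolic HCl, dry, and methylate again. Cap each exposure at 15 minutes to curb byproducts, and dry before enrichment.

The improvement is not firmly established, so inject an equivalent aliquot after step 4 and compare it with your first.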